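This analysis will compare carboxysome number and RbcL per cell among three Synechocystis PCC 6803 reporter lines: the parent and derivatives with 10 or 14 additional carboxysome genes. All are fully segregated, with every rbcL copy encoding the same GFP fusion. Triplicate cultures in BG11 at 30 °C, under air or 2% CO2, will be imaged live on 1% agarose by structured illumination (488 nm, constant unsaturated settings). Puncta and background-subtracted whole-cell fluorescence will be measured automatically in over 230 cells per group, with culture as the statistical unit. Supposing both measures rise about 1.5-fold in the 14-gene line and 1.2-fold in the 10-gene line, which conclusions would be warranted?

Fluorescence can stand for RbcL only if each molecule contributes similarly in every line. The GFP tag could alter Rubisco packing or carboxysome assembly, but all lines carry the same fusion, and full segregation leaves no untagged pool to dilute it. GFP also needs oxygen to mature and dims in acid, but these oxygen-producing cells have a near-neutral to alkaline cytoplasm. The tag may affect absolute values, but is unlikely to create the ranking.

The 488 nm light also excites photosynthetic pigments, which absorb some excitation and emission light as well. Their fluorescence is mostly red and is rejected by a normal GFP filter, while attenuation across a cell only about 2 µm wide is modest. Pigmentation would have to differ greatly to yield a 50% gain, and this would not readily add discrete puncta. Constant, unsaturated settings make bleaching comparable, and intensity can be summed from the raw frames to avoid reconstruction scaling.

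BG11, temperature and gas supply affect growth and carboxysome content, but are shared within each comparison. Mounting on agarose moves CO2-grown cells into air and may cause some drying or osmotic stress. However, substantial carboxysome remodelling takes hours, so ordinary mounting and imaging over minutes should preserve the differences. The agarose and coverslip contribute little beyond a common background, which is subtracted.

Provided the differences hold across cultures within each gas condition, the warranted conclusion is that the added genes increase both carboxysome number and RbcL per cell, by about 50% in the 14-gene line and 20% in the 10-gene line relative to the tagged parent. The parallel increases suggest more carboxysomes with roughly unchanged RbcL content each, assuming a similar fraction is packaged. These are per-cell results, and they do not establish higher concentration, faster carbon fixation or which added genes are responsible.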